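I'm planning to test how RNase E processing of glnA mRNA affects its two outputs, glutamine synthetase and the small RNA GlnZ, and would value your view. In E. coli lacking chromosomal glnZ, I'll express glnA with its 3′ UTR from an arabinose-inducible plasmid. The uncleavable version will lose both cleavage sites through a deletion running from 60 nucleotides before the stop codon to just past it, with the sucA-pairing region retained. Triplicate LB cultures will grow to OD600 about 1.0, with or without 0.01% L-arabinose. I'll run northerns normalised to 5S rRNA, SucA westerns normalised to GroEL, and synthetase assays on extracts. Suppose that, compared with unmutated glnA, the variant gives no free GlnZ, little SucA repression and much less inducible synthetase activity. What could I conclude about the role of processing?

To attribute a difference to processing, the two constructs need to encode the same protein and differ essentially in whether the RNA is cut. A change confined to the UTR might achieve that, but your deletion removes roughly the last 20 codons of glnA and the stop codon itself.

That matters for this enzyme. Glutamine synthetase consists of two stacked hexameric rings, and each subunit's C-terminal helix reaches into the opposite ring to help hold them together. Removing it is likely to impair assembly, stability or activity. Without the normal stop, ribosomes will also continue into the UTR. They will either add a foreign tail before reaching another stop or run to the transcript's end, triggering tmRNA tagging and degradation of the protein, along with faster mRNA decay. You would expect much less inducible activity even if cleavage had no effect on synthetase production. Uninduced cultures and loading controls cannot separate these explanations.

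The RNA result is more informative, provided the northern shows that full-length variant transcript accumulates. Absence of free GlnZ would then indicate that the deleted region is needed for its release. Weak SucA repression would fit a need for release, although ribosomes entering the retained pairing region could also obstruct it, and a scarce transcript would repress poorly anyway.

I would remake the variant with point substitutions at the cleavage sites, synonymous wherever they fall in coding sequence, preserving the stop codon and pairing region. Confirm that cleavage is blocked, then measure full-length mRNA, synthetase protein and activity together.

From the present construct, you could conclude that this region is needed to generate GlnZ, with tentative support for release enabling SucA repression. You could not conclude that processing promotes glutamine synthetase production, because the damaged reading frame is enough to explain the lost activity.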